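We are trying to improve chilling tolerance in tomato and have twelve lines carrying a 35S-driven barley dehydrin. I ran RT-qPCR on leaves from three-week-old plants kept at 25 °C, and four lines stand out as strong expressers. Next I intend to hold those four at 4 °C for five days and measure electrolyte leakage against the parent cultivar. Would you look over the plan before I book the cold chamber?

Keep all twelve until you have measured their expression in the cold. A 35S-driven transcript can decline under stress through changes in transcription or RNA stability, so your four favourites might fail simply because they stop making enough dehydrin. How common this is remains unknown, and you should check it directly for chilling.

Grow every line and the parent at both temperatures, with at least three independent leaf pools each. Use the assay's plant age and harvest within its five days, including the day you score leakage. Confirm that your reference genes are stable at 4 °C.

Work out ΔCt = Ct(transgene) − mean Ct(references), and take forward the four lines with the lowest ΔCt in the cold. Beside leakage, report retention = 2^−(ΔCt cold − ΔCt warm). A one-cycle rise means half the transcript remains, provided the shift exceeds replicate noise.

Replace any line that declines alone. If independent lines decline together, treat a lack of protection as inconclusive, and test an unrelated reporter with the same promoter and terminator to locate the cause.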